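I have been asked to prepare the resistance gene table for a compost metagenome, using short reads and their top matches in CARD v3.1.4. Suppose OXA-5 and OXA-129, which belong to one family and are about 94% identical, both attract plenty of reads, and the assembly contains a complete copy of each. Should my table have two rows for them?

Short reads cannot distinguish references over stretches where those references are the same. That makes me wary when related names share the top of a hit table. In this release, OXA-33 and OXA-140 are just shorter copies of OXA-4, and they collect reads that assemble into the longer gene. Faced with that pattern, I would trace the entries to their complete allele and consult the assembly. Without an assembled gene, I would want simulations of the candidate and its neighbours before attempting a merge.

Does my pair fit? Those troublesome references exceed 99% identity where they overlap. Mine differ at about six positions in every hundred, so a typical read should cover several differences. More decisively, the assembly in this case contains both genes from end to end. Each name has support beyond the read labels, and neither gene is a fragment of the other.

Combining them would erase a real gene from the compost inventory. I will give OXA-5 and OXA-129 separate rows, each with its own read count.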